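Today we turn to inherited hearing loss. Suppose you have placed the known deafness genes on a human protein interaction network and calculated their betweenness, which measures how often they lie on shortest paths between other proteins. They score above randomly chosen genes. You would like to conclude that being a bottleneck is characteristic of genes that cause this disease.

First ask what those genes do. They concentrate in certain functions, and functions have characteristic network positions regardless of disease. Neither unbiased screening nor matching partner counts removes that.

So build non-disease sets of equal size and functional makeup. Since genes carry several annotations, start randomly and swap one gene at a time, keeping swaps that reduce the summed squared differences in term counts. Stop when the mismatch plateaus, and repeat for 1,000 sets. If your excess vanishes, function could explain it. If it survives, it goes beyond annotated function, without proving causation.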